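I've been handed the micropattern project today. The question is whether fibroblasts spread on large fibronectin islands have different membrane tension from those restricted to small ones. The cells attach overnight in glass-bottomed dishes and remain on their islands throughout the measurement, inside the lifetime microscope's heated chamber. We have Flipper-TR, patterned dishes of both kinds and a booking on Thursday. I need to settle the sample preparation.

Could the state I care about disappear before I record it? That happens when cells get a brief squeeze elsewhere and relax during transfer or settling. For such a job I would stain them alive, fix them while still perturbed, and check the outcome against an osmotic pair fixed the same way.

These fibroblasts, though, stay on their islands under the objective. The condition has been in place overnight and continues during acquisition, so there is no release for them to recover from. Fixing would only introduce an unknown loss of signal. I'll image live as usual.

On Thursday I'll stain with 1 µM probe for 40 minutes at 37 °C, staggering the dishes so their timing matches. Medium, temperature, focal height and acquisition settings will be the same for both island sizes. I'll select the plasma membrane, fit two exponentials and compare the component with most photons, cell by cell. In the write-up I'll note that lipid composition, as well as tension, could contribute to any difference.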